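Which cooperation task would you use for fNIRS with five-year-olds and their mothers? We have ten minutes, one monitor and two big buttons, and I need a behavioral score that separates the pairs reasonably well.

I'd use a child-friendly simultaneous button press game. Each player has an animal on screen, and when a signal appears, they try to press together so that both animals catch a prize. After a miss, show who was faster so they can adjust. Ask them not to talk, and put a cardboard divider between their hands.

Allow a minute for practice, then run four blocks of 12 trials at about seven seconds each, with 30 seconds of rest before, between and after. That comes to just over nine minutes, assuming the caps are already on. Vary the wait before the signal from 0.6 to 1.5 seconds. I'd make two blocks cooperative and two a control in which each plays for their own prize, counterbalancing the order. If ranking pairs matters more than isolating cooperation in the brain data, make all four cooperative.

For the score, use the median absolute difference between their press times. It should separate pairs better than wins, which depend on your threshold. You can then adapt the winning window, starting around 300 ms, so that everyone succeeds about 70% of the time and stays interested. Count missed and premature presses separately, and adjust for age in months and the child's solo reaction time, or you'll partly be ranking motor maturity.

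Pilot with six to eight pairs, looking for a good spread and rough agreement between odd and even trials. Adults can sometimes match without coordinating, just by both reacting fast. That may not hold for a child and mother, so include a pilot round of pure racing. If it scores as well, narrow the window smoothly for fast presses and tell them only that rushing makes the prize harder to catch. If scores are too noisy, try drumming together on the buttons in 30-second bouts. That gives many more presses and is better for studying who follows whom, though it brings more movement artifact.

Five-year-olds love to slam big buttons, so fix them down on foam and have the child keep a wrist on the table. That steadies the head and softens clicks the mother could use as a cue.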